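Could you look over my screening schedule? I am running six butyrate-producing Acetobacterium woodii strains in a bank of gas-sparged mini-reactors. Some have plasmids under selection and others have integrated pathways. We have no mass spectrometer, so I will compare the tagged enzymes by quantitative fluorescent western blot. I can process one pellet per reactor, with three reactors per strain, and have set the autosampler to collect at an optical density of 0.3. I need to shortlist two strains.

Change the trigger so that each reactor is sampled when its growth curve first flattens, before density drops. Whatever the detection method, young cultures can look alike and then separate, and selection does not stop plasmid expression from fading. That separation could determine your shortlist.

Locate the plateaus in a pilot, keep sparging throughout, and match pH and, where possible, antibiotic exposure. Load equal soluble protein and compare each enzyme within the blot's linear range. Save the supernatants too. Late abundance is not a proven predictor, so let final butyrate titers resolve any conflict.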